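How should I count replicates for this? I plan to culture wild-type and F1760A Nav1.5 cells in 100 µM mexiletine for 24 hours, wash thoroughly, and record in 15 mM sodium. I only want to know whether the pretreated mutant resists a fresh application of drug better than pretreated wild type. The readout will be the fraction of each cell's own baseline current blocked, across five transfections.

Best answer. Voltage error is the usual concern with Nav1.5, but your low sodium addresses it.

What catches my eye is a mutant known for acute resistance being given prolonged exposure. Resistance to one effect needn't extend to another, since the contacts may differ. Indeed, mexiletine still raises F1760A current over a day, probably through trafficking, whereas Y1767A loses that response.

This misleads when the conclusion rests on how much current the cells gain. Your mutant may well gain some, but extra channels scale baseline and blocked current together, and cancel from your fraction.

Keep both constructs as planned. Record several cells of each per transfection, and compare fractional block with cells nested within your five independent transfections.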